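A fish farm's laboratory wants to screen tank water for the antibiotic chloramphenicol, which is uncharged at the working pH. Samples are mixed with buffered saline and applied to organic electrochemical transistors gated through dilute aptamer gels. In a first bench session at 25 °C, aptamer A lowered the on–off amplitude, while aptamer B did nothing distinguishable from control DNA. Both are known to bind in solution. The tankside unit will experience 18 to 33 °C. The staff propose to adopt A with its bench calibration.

**Question 1. Does the bench session justify the proposal?**

It does not, because it describes only one temperature. The device responds to refolding, and temperature appears to change which shapes the free aptamer occupies. B may already be in its binding shape at 25 °C and may signal well when cooler or warmer. A may fade or reverse on a hot afternoon while still binding, making contaminated water look clean.

**Question 2. What should the staff do instead?**

They should prepare three or more gels per aptamer, alongside nonspecific DNA gels matched in loading and buffer, and test them at controlled temperatures of 18, 21, 25, 30, 33 and 35 °C. At each, they repeat drug-free readings until stable, then add increasing chloramphenicol concentrations with 15-minute incubations. Switching the gate on and off gives the amplitude ΔV, and subtracting that temperature's blank gives the signed response R = ΔV − ΔV₀.

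Wherever R clearly exceeds the controls, they fit R = Rmax·c/(KD + c), using the free concentration c. The KD is apparent because immobilization can alter affinity. They then record each aptamer's polarity at each temperature, adding settings near any null or reversal. The right candidate stays strong and keeps its sign from 18 to 33 °C. If neither does, the unit must be thermostatted away from the null.

**Question 3. How can an uncharged drug give a signal, and how can that explanation be tested?**

Binding can compact or extend the DNA layer, changing its capacitance, C ≈ εA/t, where ε is permittivity, A is area and t is thickness. A tiny calculated Donnan potential therefore does not rule out a response in saline. Transfer curve shifts should match the amplitude changes, and non-faradaic impedance should show the capacitance change inverting with the signal. At a null, calorimetry tests for binding, and circular dichroism with and without drug tests for refolding. These checks matter because the supporting evidence is limited to cortisol aptamers, and A and B may never reverse.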